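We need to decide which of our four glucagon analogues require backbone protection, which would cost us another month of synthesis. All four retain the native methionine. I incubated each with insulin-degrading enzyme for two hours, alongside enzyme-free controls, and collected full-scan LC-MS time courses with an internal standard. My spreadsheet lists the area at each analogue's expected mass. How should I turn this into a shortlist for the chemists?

Re-extract the data before shortlisting, or you may protect a backbone that was never cut. Oxidation can shift nearly half of a methionine peptide out of your spreadsheet's mass window within two hours. It may depend on the enzyme preparation, so your controls cannot reliably correct it.

Extract m/z = (M + 15.999n + 1.007z)/z for average mass M, charge z, and n = 0, 1 and 2 oxygens. Add these areas, divide by the internal standard area, and normalize to time zero. Shortlist analogues whose totals fall as fragments accumulate. Flag oxidation separately, since it may reduce potency.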